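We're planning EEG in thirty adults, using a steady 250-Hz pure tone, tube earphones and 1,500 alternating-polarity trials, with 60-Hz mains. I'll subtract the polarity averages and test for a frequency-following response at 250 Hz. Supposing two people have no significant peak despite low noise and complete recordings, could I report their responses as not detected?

A verdict resting on one indicator is worth questioning, because real cases can go uncounted if they show themselves some other way. Toxin-silenced synapses, for instance, get classed as active when their fluorescent label is too faint to see. With amplitude-modulated tones, the equivalent is a listener who fails at the carrier but responds at a sideband, one modulation frequency above or below it.

That requires sidebands in the sound, though, and your steady pure tone has none. You are already testing the only frequency it contains. Go ahead with the single comparison of 250 Hz against neighbouring bins at 0.05, and report those two as "not detected", which makes no claim of impairment.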